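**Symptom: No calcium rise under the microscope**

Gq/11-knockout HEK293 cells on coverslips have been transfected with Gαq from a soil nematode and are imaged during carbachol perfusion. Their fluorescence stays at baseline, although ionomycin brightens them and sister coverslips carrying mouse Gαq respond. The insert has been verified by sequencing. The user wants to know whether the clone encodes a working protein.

**Action:** Repeat the transfection with RIC-8A chaperone and M3 receptor plasmids added together, even if one has already failed. Nematode Gαq may need both before any signal appears, so changing one thing at a time can wrongly condemn the clone. The mouse response only shows that the assay works.

**Check:** This remedy has limited support and mixed results across labs. Image coverslips with no addition, either one and both, each against an otherwise identical control without Gαq. If all remain flat, examine expression and localization before declaring the protein inactive.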